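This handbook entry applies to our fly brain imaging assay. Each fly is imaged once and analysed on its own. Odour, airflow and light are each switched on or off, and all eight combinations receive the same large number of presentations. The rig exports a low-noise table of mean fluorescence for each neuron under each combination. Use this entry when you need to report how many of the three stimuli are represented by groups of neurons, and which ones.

Equal presentation of every combination makes the three stimulus variables uncorrelated. Matching clusters to variables can undercount when correlated candidates or pooled sessions merge clusters. Here the candidates are orthogonal and nothing is pooled, so use the ordinary maximum.

1. Centre responses and candidates and scale them to unit length, because baseline and brightness are irrelevant. Mirror the responses to cover excitation and inhibition.
2. Check that nearest-neighbour angles are smaller than in random data, because matching assumes cell classes exist.
3. Run spherical k-means at several counts to obtain unbiased groupings U. Decide beforehand how to treat two clusters, since mirroring can create them.
4. For each stimulus subset, assign neurons to the nearest signed variable by cosine similarity, giving the predicted grouping V.
5. Discount accidental agreement using adjusted mutual information, (MI − E[MI]) / (max(H(U), H(V)) − E[MI]), where MI is mutual information, E[MI] its chance expectation and H entropy.
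6. Jackknife to confirm stability, then report the highest-scoring subset and its size as the result.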